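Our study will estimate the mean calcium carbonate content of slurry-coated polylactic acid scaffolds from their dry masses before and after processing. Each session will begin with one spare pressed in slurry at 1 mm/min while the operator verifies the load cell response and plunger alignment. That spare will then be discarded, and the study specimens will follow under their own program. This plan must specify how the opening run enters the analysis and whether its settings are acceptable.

The only scaffold assigned to the 1 mm/min run never reaches the final weighing. That speed would be a concern for a study specimen, because concentrated slurry pressed in at 1–5 mm/min coats thinly even when the full load is applied. The opening run supplies only an equipment check, for which the amount of coating is irrelevant.

We will record that run as a pass or fail for force response and alignment. A failure will be corrected before any specimens are loaded. The spare will count towards neither the sample size nor the mean.

Study specimens will be pressed at 100–200 mm/min directly to a common force below yield, then heated, washed and dried on one schedule. For each, ceramic content will be calculated as the increase in dry mass divided by the final dry mass. We will report the mean and standard deviation together with the pressing speed and peak force.

The opening run will remain at 1 mm/min and will appear only in the equipment log.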